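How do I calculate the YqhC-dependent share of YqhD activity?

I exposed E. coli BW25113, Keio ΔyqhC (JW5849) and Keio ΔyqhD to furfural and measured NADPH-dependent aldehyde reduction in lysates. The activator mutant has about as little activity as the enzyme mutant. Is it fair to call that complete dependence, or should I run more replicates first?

Best answer: More replicates will not help, because JW5849 is also missing the beginning of yqhD. It is effectively a double mutant and would resemble ΔyqhD even if YqhC had no role. Label its data as a combined disruption.

You can see the overlap by matching the construction primers' homology arms to the parent sequence and viewing the intervening DNA on a current annotation. Flipping out the kanamycin cassette will not bring that DNA back.

Make a new deletion within the yqhC coding sequence, leave the intergenic region whole, and verify both junctions by sequencing. If you are unsure where the yqhD control elements end, begin one version just after the start codon and another farther in. Agreement between them supports regulation.

Assay these with the parent and ΔyqhD, then compute (parent − new ΔyqhC) / (parent − ΔyqhD). YqhC also regulates the reductase DkgA, so check for unequal background using a clean yqhC yqhD double mutant. Finally, test for rescue by yqhC alone on a plasmid. The dependence may well be real, but your present strain cannot show it.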